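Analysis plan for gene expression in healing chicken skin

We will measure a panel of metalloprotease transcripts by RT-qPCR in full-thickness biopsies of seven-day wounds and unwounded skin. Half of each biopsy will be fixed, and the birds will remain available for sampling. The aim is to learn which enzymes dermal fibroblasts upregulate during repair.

The customary first move would be to calculate wound-to-control ratios and assign the increases to fibroblasts. Those ratios, however, include RNA from nucleated avian erythrocytes. In adult newts, red cells contain metalloprotease transcripts and accumulate in regenerating limbs. Their connection to bulk enrichment is established for Newtic1 in newt forelimbs, not for chicken skin. Because laboratories' findings differ, we will assess their contribution directly.

1. Each target will be assayed in whole blood, and positives in purified erythrocytes.
2. Every enriched target, regardless of its blood result, will be immunostained in the matching seven-day sections. This is the principal test. Red cells and vessel walls will be identified independently of the nuclear stain, and signal scored as inside or outside vessels.
3. For secreted enzymes, we will try in situ hybridization with a globin probe, taking transcript concentrated in red cells as evidence of a contribution.

Fibroblast attribution will be reserved for targets localized to fibroblasts. Unlocalized increases will be tabulated as whole-biopsy changes, with erythrocytes noted as potential contributors.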